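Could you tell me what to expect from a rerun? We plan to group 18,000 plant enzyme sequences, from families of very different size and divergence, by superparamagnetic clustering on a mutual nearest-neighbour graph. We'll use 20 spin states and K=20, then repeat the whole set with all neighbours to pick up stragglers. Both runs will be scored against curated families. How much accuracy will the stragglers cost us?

The stragglers themselves may cost very little. You are loosening a setting for the sake of a few items, but it applies to every item. Groups that were already sound acquire extra connections too, which probably blurs the boundaries between them.

Your well-placed enzymes are exposed in just this way. Expect a little more coverage and noticeably more error. If you charge it all to the stragglers, you may throw away good assignments and keep damaged ones.

At much larger K, most added errors can come from previously clustered sequences, while newcomers are mostly right. Evidence for that split is thin, so score shared, gained and lost sequences separately. To get the coverage, start at K=2 and scan temperature until everything melts. Freeze the leaf clusters, those that melt without splitting into subclusters of three or more. Replace each with the member having the smallest summed distance to the rest. Cluster these representatives with the unassigned enzymes at K=6, then repeat at 20, 64 and all neighbours, always keeping the earliest assignment.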